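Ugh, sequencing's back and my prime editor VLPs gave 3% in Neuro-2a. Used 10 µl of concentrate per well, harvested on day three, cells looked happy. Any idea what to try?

My first bet is too little active VLP, since 10 µl can mean very different doses between preps. Try 3, 10, 30 and 50 µl on about 30,000 cells per well in a 48-well plate. Day three is a reasonable harvest, so keep that. Alongside, transfect your epegRNA with a PEmax plasmid and, if possible, test VLPs carrying a published Dnmt1 guide.

If editing climbs with dose, use more or concentrate further. If the plasmid works but both VLP preps are weak, remake them in healthy, low-passage HEK293T at the published ratios, collect at 48 hours, concentrate at least 100-fold and freeze single-use aliquots.

If plasmid editing is also poor, work on the design. Screen primer binding sites of 10 to 15 nucleotides against three template lengths, and add a nicking guide, ideally PE3b. Silent changes that destroy the PAM or sit beside the edit can also help, the latter by evading mismatch repair.

If both controls work, suspect guide loading. Check that your epegRNA carries the aptamer your system needs, MS2 for v3 or com for v3b. Look too for an extra 5′ G on the spacer, which can reduce loading and editing at some targets. That takes five minutes on the map, so do it today. If the G is there, compare a 20-nucleotide version, keeping the native first base or replacing it with G.

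Should you just need edited Neuro-2a, plasmid transfection with brief selection is a quicker fallback.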